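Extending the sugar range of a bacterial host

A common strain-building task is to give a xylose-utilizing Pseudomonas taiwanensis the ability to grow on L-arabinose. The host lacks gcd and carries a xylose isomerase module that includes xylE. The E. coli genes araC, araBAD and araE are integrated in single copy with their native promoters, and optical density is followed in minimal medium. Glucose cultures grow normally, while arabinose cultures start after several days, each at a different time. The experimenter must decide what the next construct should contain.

The next construct should omit araE. Adding transport or raising expression is tempting, but this host already takes up enough arabinose to grow well with araCBAD alone, and araE impairs that growth. Excessive expression on induction is the likely cause, although it is unmeasured. A single copy under native control can still be too much in another species, and glucose controls miss the defect because they leave the cassette uninduced.

1. Confirm the background: gcd absent, with xylE, xylA, a host-adapted xylB, talB and tktA expressed.
2. Integrate araC and araBAD with their native divergent promoter region. Leave out araE and its promoter, keeping the original strain for comparison.
3. Follow independent clones on arabinose and glucose for up to a week. Record lag separately from growth rate, the slope of ln(OD) against time. Late, uneven starts suggest mutants, whose rate may not describe the construct.
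4. Isolate colonies from late cultures and retest them. One batch can be enough to select prompt growers.
5. Sequence isolates from independent cultures, examining the cassette first. Repeated stops or frameshifts in one gene argue for removing it. For missense changes, delete the gene to see whether it is still required, since a necessary enzyme may just need its activity adjusted.
6. Rebuild the change in the unevolved parent. Accept the explanation when both lag and rate match the isolates, and only then move the module into production strains.

Results from other laboratories are mixed, so check the effect by comparing both cassettes in your own host. Arabinose may enter through XylE or a native transporter, and neither AraFGH nor weakly expressed AraE has been tested here. Other hosts or low sugar concentrations may need added transport. If the minimal cassette fails, try graded, weak transporter expression.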